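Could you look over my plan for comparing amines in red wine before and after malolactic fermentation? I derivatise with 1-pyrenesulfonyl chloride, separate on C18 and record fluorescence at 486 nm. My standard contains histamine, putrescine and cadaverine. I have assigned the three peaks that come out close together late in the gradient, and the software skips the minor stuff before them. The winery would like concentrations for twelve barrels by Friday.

Those figures could rest on only part of your histamine, while crediting some of it to cadaverine. Linear polyamines give one peak each with this reagent, but histamine can give three, minutes apart, even when labelling is complete. They share one doubly labelled mass and all emit as excimers. Your "minor stuff" may include two of them.

First, turn integration on throughout the run. Inject a reagent blank and a dilution series of each amine separately. Accept as histamine every peak in its series that rises with dose, has excimer emission and is missing from the blank. The splitting is not widely documented, so trust your own count.

Next, look immediately behind cadaverine, where the last histamine product tends to elute. Tune the gradient to resolve that pair to 1.5 or better.

Then add all the histamine areas together for each calibrant and each wine. A single peak misleads whenever its fraction changes.

Finally, compare slopes in spiked wine and pure standards. If they disagree, spike before any sample preparation, plot summed area against added concentration, and divide intercept by slope.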